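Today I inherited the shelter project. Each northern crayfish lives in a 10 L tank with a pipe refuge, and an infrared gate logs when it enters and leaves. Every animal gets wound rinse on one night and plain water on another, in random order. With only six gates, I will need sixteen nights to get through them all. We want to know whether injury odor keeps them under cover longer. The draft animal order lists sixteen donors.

Three donors should do. Killing one nightly would tangle donor with night, and wound rinse stays active for about a month frozen, whichever instrument records the response. I will flush the cuts with 100 mL per donor, filter, pool, and put nightly portions straight into the −20°C freezer. Each evening I will thaw one, dilute it tenfold and give 20 mL per tank within 3.5 hours. Reports on freezing conflict, and sheltering is a different readout, so I will pilot thawed rinse against water and watch for fading throughout.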